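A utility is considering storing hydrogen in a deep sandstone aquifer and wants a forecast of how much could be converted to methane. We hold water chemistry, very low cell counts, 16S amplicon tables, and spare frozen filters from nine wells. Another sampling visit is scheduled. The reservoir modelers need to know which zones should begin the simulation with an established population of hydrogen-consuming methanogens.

The forecast depends first on whether the methanogen sequences came from the aquifer. Removing published contaminant genera cannot settle this. Those lists were built largely from work on bacteria, whereas extraction blanks can also contain archaea, methanogens among them. Favorable water chemistry could therefore lead us to model a population that exists only as laboratory DNA.

Read percentages offer little protection. After a fraction f is deleted, each remaining share grows by 1/(1 − f), so deleting half the reads doubles an overlooked contaminant's share.

Model inputs will be prepared as follows.

1. Collect field blanks and service water with fresh samples. Extract these and the spare filters alongside extraction blanks, add no-template reactions, and sequence everything regardless of gel appearance.

2. Run the controls with all sample primer sets, confirming that these cover methanogens. No zone will be classified until this condition is met.

3. Compare unfiltered counts and prevalence at single-nucleotide resolution. Overlap with laboratory blanks points toward processing, and overlap only with field controls points toward sampling.

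4. Before rejecting a shared variant, look for rich samples nearby on the plate or in the same run that could have leaked into the blank. Also review listed genera matching references at under about 97%, as they may be mislabeled natives.

5. Run SourceTracker with the controls as sources, without equating "unknown" with indigenous. Seek cultures, genomes, or repeat extractions for the variants that drive the forecast.

6. Seed a zone with methanogens where recurring variants are absent from suitable controls, labeling them probable residents. Label variants comparably represented in controls as possible contaminants, and older detections without controls as unresolved. Testing leftover reagent lots only partly repairs that gap.

Zones in the last two categories will be simulated both with and without methanogens, since those detections may still be real. No safe abundance cutoff is known, and conversion rates will require separate measurements.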